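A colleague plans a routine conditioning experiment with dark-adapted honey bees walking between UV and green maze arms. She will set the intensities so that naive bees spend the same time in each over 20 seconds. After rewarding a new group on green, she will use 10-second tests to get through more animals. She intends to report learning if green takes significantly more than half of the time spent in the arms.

The usual approach is to match the lights once and treat 50:50 as chance from then on, but this match holds only for total time over 20 seconds. About two thirds of naive bees go to green first, and UV overtakes only around halfway. Stopping at 10 seconds keeps the part that favours green, so she could report learning where there is none.

She should settle the test length before touching the lamps. If she wants 10 seconds, she should vary the intensity ratio until time is equal over those 10 seconds. She should then confirm the setting in fresh bees, tallying first entries and plotting occupancy second by second as separate checks.

Her baseline also needs measuring. Merely seeing a colour briefly a few times lowers the time bees give it relative to an unfamiliar one, so she needs controls that receive the full schedule of lights without the reward pairing.

I recommend going ahead with a 10-second calibration and reporting the difference in green time between the trained bees and those controls.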